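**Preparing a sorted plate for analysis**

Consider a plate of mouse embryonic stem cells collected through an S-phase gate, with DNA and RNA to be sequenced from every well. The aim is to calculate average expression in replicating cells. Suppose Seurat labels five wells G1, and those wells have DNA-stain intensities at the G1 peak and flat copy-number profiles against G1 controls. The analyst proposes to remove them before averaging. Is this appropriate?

The flat copy-number profiles are the telling detail. A cell partway through S has extra copies of the regions it has already replicated, so its profile shows steps along the chromosomes. A flat profile together with G1 DNA content shows no replication under way.

An expression label alone would not justify removal. Seurat assigns G1 whenever its S and G2/M scores are both negative. When S-phase CBMS1 mouse embryonic stem cells in 2i/LIF are scored on their own, most receive that label despite having partly replicated genomes, and the scarce S and G2/M calls correspond to early and late S. Discarding G1 calls there loses most of the intended population, which is why DNA has the final say.

Here the DNA supports the label in all five wells. The analyst should match each RNA library to its stain reading and copy-number profile, log that evidence as the reason for exclusion, and retain the wells whose DNA shows replication. The five cells are then removed, and the average is calculated as planned.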